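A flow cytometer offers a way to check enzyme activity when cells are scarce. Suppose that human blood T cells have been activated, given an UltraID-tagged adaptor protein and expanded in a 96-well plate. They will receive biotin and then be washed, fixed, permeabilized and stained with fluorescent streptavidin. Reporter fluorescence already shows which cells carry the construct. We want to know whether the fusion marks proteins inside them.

Each cell's fluorescence has two sources. Background, B, includes autofluorescence and naturally biotinylated carboxylases. New labeling accumulates with enzyme amount E, time t and a rate r that depends on the supplied biotin concentration c. Ignoring turnover and saturation,

F ≈ B + E × r(c) × t.

Detection requires the second term to exceed the scatter in B. In expanded primary T cells, the customary 50 µM for 10 minutes can fall short, whatever instrument reads the signal. Competition from the cells' own biotin demand is one untested explanation.

Raising E invites overexpression artifacts, while lowering B by biotin starvation risks stressing the cells. That leaves c and t. Therefore, retain normal medium and begin at 500 µM for 16 hours, roughly ten times the dose and a hundred times the duration. Because labeling sums over t, shorten it to about 2 hours when following changes.

The equation gives the direction, but the numbers are provisional. Try both doses at 2 and 16 hours against unsupplemented and untransduced wells.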